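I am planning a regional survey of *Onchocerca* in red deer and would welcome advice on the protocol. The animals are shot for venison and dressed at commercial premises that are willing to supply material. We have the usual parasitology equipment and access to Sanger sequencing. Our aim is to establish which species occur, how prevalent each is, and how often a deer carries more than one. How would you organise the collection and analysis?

Most people would begin by asking for the discarded hides, since both nodule-forming species are called subcutaneous. Unfortunately, skinning tends to part them. You would receive the *O. jakutensis* nodules, while most *O. flexuosa* nodules remained in the fascia on the animal's back. All three of your aims therefore require the carcass too, and laboratory work cannot make up for its absence.

1. Negotiate access at the moment of skinning, ahead of any trimming. Keep hides and carcasses paired, and enrol deer irrespective of visible nodules.
2. Examine both. Cover the inside of the hide with particular attention to the lower back and thighs, followed by the carcass fascia from the shoulder blades to the sacrum and on the thighs.
3. Write down the surface and body region of each find. Distinguish "not examined" from "none found".
4. To include species without nodules, remove skin patches of roughly 8 by 10 cm at the carpal joints and sternum. Free worms such as *O. skrjabini* show up with methylene blue, although subtilisin digestion of shaved skin is more reliable.
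5. Combine morphology with nd5 or cox1 sequencing for worms from every source. Do not assign species by site, and be aware that databases may lack *O. garmsi*.
6. Count each species by surface at each processor. The separation has not been widely documented and may vary with technique.
7. Divide positives by the deer examined in the tissue appropriate to that species. Assess mixed nodule infections only in deer with both surfaces searched.

Where you find no positives in n deer, give an approximate upper 95% limit of 3/(n × s), where s is the chance of detecting an infected animal. Omit this for *O. flexuosa* at premises supplying only hides, because s could be almost zero. For those premises, state the confirmed *O. jakutensis* proportion and explain that *O. flexuosa* may be common but awaits carcass inspection.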